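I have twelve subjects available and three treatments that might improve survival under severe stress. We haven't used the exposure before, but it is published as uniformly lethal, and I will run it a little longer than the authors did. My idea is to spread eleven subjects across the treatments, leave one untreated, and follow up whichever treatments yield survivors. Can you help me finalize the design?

Pick one treatment, and randomly allocate six subjects to it and six to a simultaneous control. The published lethality might reflect one death, and a slightly longer exposure can still leave plenty alive. A few treated survivors beside a single dead control would therefore be no evidence of benefit.

Compare the groups by Fisher's exact test, and expect to detect only a huge effect. Should three controls live, even six treated survivors would give a one-sided p-value of 0.09. Reduce the controls only after many have consistently died in your own setup.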